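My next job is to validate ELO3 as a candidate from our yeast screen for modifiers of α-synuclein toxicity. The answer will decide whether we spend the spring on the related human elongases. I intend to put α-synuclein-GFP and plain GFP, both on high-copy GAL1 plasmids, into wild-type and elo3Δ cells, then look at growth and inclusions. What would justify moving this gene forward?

The follow-up depends on the deletion doing something particular to α-synuclein, and plain GFP cannot establish that. Give overexpressed GFP a short plasma membrane anchor and it impairs elo3Δ growth and forms inclusions in most of the cells, while soluble GFP remains diffuse. My planned validation could pass a protein with no connection to Parkinson's disease.

So I need GFP with the Ras2 tail at its C terminus, alongside my two constructs and empty vector, in both strains and at similar expression levels. I will count cells with inclusions after 6 hours in galactose, and score tenfold dilutions on galactose plates after 3 days at 30°C.

If both membrane-binding proteins impair growth, I will first try matching their measured abundance and comparing their mutant-to-wild-type growth ratios. Any extra α-synuclein defect would be only possibly specific, because the two might harm cells by different routes.

I will judge imaging and growth separately. ELO3 goes forward as a candidate specific modifier only on a readout that anchored GFP fails to reproduce.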